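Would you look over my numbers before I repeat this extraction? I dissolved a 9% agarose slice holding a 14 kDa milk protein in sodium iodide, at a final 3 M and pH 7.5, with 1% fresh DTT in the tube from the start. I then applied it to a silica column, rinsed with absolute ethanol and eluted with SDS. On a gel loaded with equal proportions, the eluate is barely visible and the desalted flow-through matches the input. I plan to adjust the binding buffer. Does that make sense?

Your flow-through matches your input, which accounts for essentially all the protein. You are right to read this as poor binding.

A different loss arises when protein is heated in iodide without reductant. It can bind and then refuse to elute, so little appears in either the flow-through or the eluate. Your DTT was there before heating and your protein passed straight through, so there is no retained material to chase with a harsher eluent.

Go ahead with the buffer adjustment. Use 10 volumes of 7.5 M NaI and 4 volumes of 3.75 M NaCl per volume of gel, which raises iodide to 5 M and supplies 1 M NaCl. Lower the pH to just below 5, since proteins under about 25 kDa bind less well near neutrality. Expect only a modest contribution from the pH change. Leave the DTT, ethanol rinse and SDS elution as they are.

Examine the same fractions afterward. The band should shift from the flow-through into the eluate. If much still escapes, try another column brand, as they differ.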